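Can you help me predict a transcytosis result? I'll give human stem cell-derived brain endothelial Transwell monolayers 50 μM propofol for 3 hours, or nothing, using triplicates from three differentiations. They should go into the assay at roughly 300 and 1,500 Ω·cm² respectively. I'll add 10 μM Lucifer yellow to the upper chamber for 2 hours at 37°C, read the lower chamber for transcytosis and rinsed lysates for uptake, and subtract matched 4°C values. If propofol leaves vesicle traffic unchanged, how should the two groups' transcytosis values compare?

Lucifer yellow is a small, membrane-impermeant dye that can reach the lower chamber either in vesicles or by diffusing between cells. The plate reader cannot distinguish these routes, and in a monolayer with little vesicle traffic, the route between cells is usually a large part of the total. Your treated monolayers start with one-fifth the resistance, meaning five times the ionic conductance, so they should leak considerably more dye.

The question is whether subtracting the 4°C values removes that leak. It would if cooling stopped vesicles while leaving passive diffusion unchanged. However, water is more than twice as viscous at 4°C as at 37°C, and diffusion is roughly 2.5 times slower. Even if the junctions themselves are unaffected by cold, the subtraction removes only about 40% of the warm leak, and the remaining 60% or so gets counted as transcytosis.

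For illustration, suppose vesicles carry 1 unit in both groups, while leak at 37°C is 5 units in controls and 25 after propofol. The cold inserts would pass about 2 and 10 units, giving corrected values of 4 and 16. That is an apparent fourfold increase with identical vesicle traffic. The real ratio is uncertain, because dye permeability does not scale exactly with conductance and the vesicular share is unknown.

The rinsed lysates are much less affected by leak, so their corrected uptake values should be similar between groups. To assess transport across the cells, you could load them, wash thoroughly in the cold, and follow basolateral release on rewarming, ideally with a larger tracer and a control whose junctions have been opened to a similar resistance by other means.

As designed, expect the propofol group to show a higher apparent transcytosis value, possibly severalfold, caused by leakier junctions even though true transcytosis is unchanged.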